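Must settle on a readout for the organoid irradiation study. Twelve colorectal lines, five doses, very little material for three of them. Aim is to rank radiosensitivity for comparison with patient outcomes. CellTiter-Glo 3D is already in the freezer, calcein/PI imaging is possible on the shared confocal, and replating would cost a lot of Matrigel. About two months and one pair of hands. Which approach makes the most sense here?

I'd use CellTiter-Glo 3D after a long outgrowth, with brightfield counts of the same wells. Irradiated cells can stay alive for days without being able to keep dividing, so early ATP or calcein/PI readings can make sensitive lines look resistant. Outgrowth gets you closer to clonogenic survival without replating.

1. Spend two weeks piloting a fast and a slow line while the scarce three expand. Find a density at which controls are still growing at the endpoint.
2. Seed about 500 to 1,000 cells, or 100 to 200 small strained fragments, per 5 to 10 µL dome in white, clear-bottom 96-well plates. Add 10 µM Y-27632 for the first two days and fill the edge wells with PBS.
3. Irradiate on day two or three at 0, 2, 4, 6 and 8 Gy, with one plate per dose and four wells per line. Read a spare plate that day as a baseline.
4. Feed every two to three days for 10 to 14 days, imaging twice weekly. Count organoids that pass a fixed size, around 100 µm, and keep enlarging.
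5. Add reagent equal to the medium volume, shake for five minutes, and read after another 25 at room temperature.
6. Rank by area under the dose-response curve, normalized to each line's unirradiated wells. Check against growth-rate-corrected values, since slow growers can look falsely resistant.

Aim for three staggered runs with one Matrigel lot and a shared reference line. For the scarce lines, use triplicates at 0, 2 and 6 Gy if necessary, and compare all twelve over those doses.

Replating is worth the Matrigel only where counts and ATP disagree, and 0 and 4 Gy should suffice. Save the confocal for wells where you can't tell organoids from debris. If the patients had chemoradiation, add a 5-FU arm where material allows. Fix your ranking before seeing outcomes, and treat a correlation across twelve patients as exploratory.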